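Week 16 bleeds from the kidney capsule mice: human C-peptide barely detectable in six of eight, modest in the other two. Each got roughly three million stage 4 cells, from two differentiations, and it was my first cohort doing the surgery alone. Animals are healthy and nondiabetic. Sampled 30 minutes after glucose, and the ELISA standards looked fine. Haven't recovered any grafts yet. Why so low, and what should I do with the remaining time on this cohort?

My best bet is that too few cells stayed under the capsule or survived, which is common in a first solo cohort. Three million is a reasonable dose, but week 16 is still fairly early for stage 4 cells, so I wouldn't give up on these mice.

1. Poor delivery or engraftment would leave tiny or missing grafts. Check whether the two responders were later surgeries, and look for notes of leakage, tears or long waits on ice. Next time, load compact aggregates just before use, advance the tubing to the far pole, keep the capsule moist and withdraw slowly.

2. Slow maturation would leave substantial grafts with endocrine cells but little insulin. Output often keeps rising through weeks 20 to 24, so the fix is time.

3. Weak progenitors would give ductal, cystic or glucagon-rich grafts. See whether both responders came from one differentiation, and review the stage 4 flow. I'd want at least 40% PDX1/NKX6.1 double positives for future transplants.

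Check the ELISA's range too, since good standards don't mean it is sensitive enough. Rerun spare plasma on an ultrasensitive human kit with a known positive sample.

I'd rebleed everyone at week 20, fasting and at 30 and 60 minutes after 2 g/kg glucose, using a consistent fast. Then recover grafts from two that remain flat, ideally one per differentiation. Photograph the kidneys, section through the site and stain with H&E and for a human marker, C-peptide, glucagon and CK19. That is the most direct way to separate the three causes. If your next cohort is imminent, take those two now.

Keep the rest to week 24, if your animal protocol allows, watching for masses. Continue with any that are rising and collect histology from the others. Don't induce diabetes, because these grafts are unlikely to control it.

Before the next cohort, practise on cadavers with coloured beads, have an experienced surgeon do a few mice from the same batch, and fix some leftover cells for comparison.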